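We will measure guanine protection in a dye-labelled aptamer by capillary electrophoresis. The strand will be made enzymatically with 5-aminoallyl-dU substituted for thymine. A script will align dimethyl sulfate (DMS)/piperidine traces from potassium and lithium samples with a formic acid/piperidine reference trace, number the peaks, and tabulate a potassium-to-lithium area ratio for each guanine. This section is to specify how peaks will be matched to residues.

A script that called every shared peak G would list false guanines and misnumber later residues. Enzymatically made aptamer DNA is cleaved at aminoallyl-dU in both reactions, as seen on gels, and the capillary will receive those same fragments.

We will therefore prepare the reference from the modified strand and give the script the sequence with substitutions marked. It will match reference peaks to A, G and aminoallyl-dU, and DMS peaks to G and aminoallyl-dU, permitting but not requiring a peak at each modified site. Protection ratios will be calculated for guanines alone.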